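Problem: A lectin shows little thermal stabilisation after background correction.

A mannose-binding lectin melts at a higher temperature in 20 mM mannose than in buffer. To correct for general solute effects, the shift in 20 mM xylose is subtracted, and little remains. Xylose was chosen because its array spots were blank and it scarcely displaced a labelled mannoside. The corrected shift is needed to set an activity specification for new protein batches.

Measure free xylose binding by isothermal titration calorimetry before subtracting its shift. Arrays tether the anomeric position, and displacement tests only the reporter's sites, so both miss a separate pocket enclosing the anomeric hydroxyl. Xylose could bind as tightly as mannose, and subtraction would then be expected to remove real stabilisation. Titrate several candidates, subtract dilution heats, and choose one with low occupancy, [sugar]/(Kd + [sugar]), at 20 mM. Confirm flat titrations at another temperature. Without a calorimeter, first compare melting temperatures across concentration series of several dissimilar sugars against buffer alone.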